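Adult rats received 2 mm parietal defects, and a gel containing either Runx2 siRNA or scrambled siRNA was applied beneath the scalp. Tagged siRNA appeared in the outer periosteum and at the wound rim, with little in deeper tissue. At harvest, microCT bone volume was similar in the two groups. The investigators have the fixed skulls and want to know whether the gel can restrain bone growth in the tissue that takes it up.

Calling the gel inactive would confuse an unchanged total with an unchanged target tissue.

**1. How could the scans conceal strong suppression?**

Overall fractional loss equals the sum of each site's share of new bone multiplied by its fractional loss. Suppose the exposed sites make a third of the new bone and lose half. The total falls by only a sixth, and old bone in the scan shrinks that percentage further.

**2. What should be measured instead?**

Use decalcified, stained sagittal sections through the defect center, with a fixed flanking length. Distinguish new bone by cement line and collagen alignment, then outline outer, rim and dural deposits individually. Average each per rat. Test the outer and rim areas as primary, because uptake occurred there, and keep the dural area for comparison.

**3. Can mouse proportions be assumed?**

No. The dural side contributes around three fifths in small adult mouse defects, but species and defect size may change that. Measure the shares in the control rats.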